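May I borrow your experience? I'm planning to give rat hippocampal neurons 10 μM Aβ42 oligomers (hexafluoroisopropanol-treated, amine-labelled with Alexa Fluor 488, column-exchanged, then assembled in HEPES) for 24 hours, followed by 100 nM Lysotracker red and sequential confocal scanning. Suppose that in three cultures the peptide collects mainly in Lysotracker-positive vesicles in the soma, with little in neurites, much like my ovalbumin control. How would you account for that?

Ovalbumin is a useful guide here, because it shows what these neurons do with an ordinary protein taken up from the medium. It enters endosomes, which mature, acidify and deliver their contents to lysosomes. Endosomes formed in neurites are carried back towards the soma, where most mature lysosomes sit. That takes minutes to hours, so after 24 hours I'd expect most accumulated cargo to be in the cell body, wherever it entered. Faint neurites are therefore quite compatible with binding or uptake at synapses.

Could the label be sending the peptide there? Alexa Fluor 488 adds roughly 0.5 kDa to a 4.5 kDa peptide, which is enough to make me ask. To create this pattern, though, it would have to supply a lysosomal targeting signal or block some other dominant route. Dyes that collect in lysosomes on their own are typically membrane-permeant weak bases, like Lysotracker, whereas Alexa 488 is hydrophilic and negatively charged. It might shift oligomer size or the rate of uptake somewhat, but lysosomes are already the default destination for endocytosed protein aggregates, so I wouldn't expect it to change where most of the peptide ends up.

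The imaging suits the question, too. Alexa 488 stays bright at lysosomal pH without being enhanced by it, and sequential scanning makes bleed-through an unlikely source of the overlap. Lysotracker marks acidic compartments generally, so I'd describe the vesicles as late endosomes and lysosomes.

My account would be that the neurons endocytose the Aβ42 oligomers and pass them along the normal endolysosomal route, much as they do ovalbumin, so that by 24 hours the peptide has collected in late endosomes and lysosomes in the soma.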